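A quick look at average protein transport would suggest that cells hardly need the export factor SEC23A. That reading misses the cells making abundant cargo, which slow markedly when it is depleted. Its relative SEC23B probably copes with smaller loads.

Ordinary plates mislead too when the mould Aspergillus niger is scored for resting bodies. Parent and defective mutant both make essentially none, until detergent in malt agar induces the parent. That mechanism is unknown, but the pattern is shared: a difference appears only when conditions call it out.

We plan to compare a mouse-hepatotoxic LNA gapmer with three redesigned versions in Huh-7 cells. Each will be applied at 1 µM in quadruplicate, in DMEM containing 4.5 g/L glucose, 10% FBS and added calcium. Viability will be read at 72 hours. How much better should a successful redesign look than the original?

Nothing here makes the potentially injured machinery work hard, so damaged and sound cells may look alike. Glucose-fed hepatoma cells resemble the lightly loaded exporters, with glycolysis probably compensating for mitochondrial injury. The original gapmer, like the uninduced mould, may show too little effect for any improvement to register. Expect a small difference, and risk discarding a good redesign. Galactose brings out the death and caspase activation that glucose mutes.

1. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo.
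2. Dose a series up to 2–3 µM, including a tolerated gapmer and matched glucose wells.
3. Read viability and caspases over days two to five, relative to oligo-free cells in each medium.
4. Judge the redesigns only if untreated galactose cells stay healthy and the original separates from the tolerated control.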